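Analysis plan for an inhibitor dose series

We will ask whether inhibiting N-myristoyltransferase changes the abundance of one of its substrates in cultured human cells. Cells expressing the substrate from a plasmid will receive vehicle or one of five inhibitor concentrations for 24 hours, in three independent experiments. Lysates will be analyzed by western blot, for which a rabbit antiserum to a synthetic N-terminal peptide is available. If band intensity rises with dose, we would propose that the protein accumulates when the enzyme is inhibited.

The primary measure of abundance will be the signal from a C-terminal tag. Antiserum to an unmodified N-terminal peptide can miss intact, acylated protein while detecting the unacylated form. An inhibitor could therefore strengthen the serum band with no change in the amount of protein. Gly2-dependent acylation blocks one rabbit serum in this way on short Plasmodium calpain fusions, and we will treat our serum and substrate as at risk without presuming failure.

1. Wild-type and nonmyristoylatable G2A substrate, each with C-terminal YFP, will go through the whole dose series.
2. Cells will be lysed in RIPA with 5 mM EDTA and protease inhibitors. Equal protein loads will be separated by SDS-PAGE, transferred to nitrocellulose and blocked with 5% milk.
3. Membranes will be probed with rabbit anti-GFP, stripped and reprobed with the peptide serum, at starting dilutions of 1:5,000 and 1:250, respectively.
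4. Abundance will be calculated as tag signal divided by a loading control, relative to vehicle.
5. Serum signal will be divided by tag signal in every lane. A clearly lower ratio for vehicle-treated wild type than for G2A will mean that the serum undercounts wild type. We will not convert this ratio into percent myristoylation, because the block may come from myristate or involve nearby palmitate that depends on it.
6. Acylation will be confirmed by overnight labeling with 250 μCi of tritiated myristic or palmitic acid (30 Ci/mmol) in medium with 0.5% serum, followed by immunoprecipitation through the tag, SDS-PAGE and fluorography. Palmitate samples will be run in non-reducing buffer. Any nearby cysteines will be mutated singly and together, since one site can remain labeled when another is removed.

If the serum is affected, we expect its wild-type ratio to climb toward the G2A value with dose, and we will attribute that climb to restored recognition. We will report accumulation only if the normalized wild-type tag signal rises with dose across the three experiments.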